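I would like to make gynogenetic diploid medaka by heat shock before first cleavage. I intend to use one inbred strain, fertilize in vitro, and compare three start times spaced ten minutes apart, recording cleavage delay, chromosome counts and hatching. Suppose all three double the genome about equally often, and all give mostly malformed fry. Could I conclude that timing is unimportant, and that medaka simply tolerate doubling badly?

Your design takes a few widely spaced samples of a fast sequence of events. Whenever tolerance of a treatment changes faster than you sample it, similar results at neighbouring points can conceal a peak between them. Equal success at producing the intended change is no reassurance, since the accompanying injury is a separate outcome.

Here, the chromosome counts would show that all three shocks work, and the fry would show that none of those three gives good health. Neither would describe the intervening minutes, so you might abandon a usable method.

Zebrafish give grounds for that suspicion. Shocks at the established 13 and 22 minutes both double the genome, yet embryos tolerate heat best at about 18 minutes at 28 °C, in a gap of roughly two minutes between pronuclear fusion and first prophase. Neither doubling efficiency nor which cleavage stalls reveals this. The cause is unknown and the pattern is untested in medaka, so don't borrow the clock time.

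Instead, fix unshocked eggs every two minutes up to first cleavage, and stain DNA, α-tubulin and γ-tubulin to find when fusion ends. Shock siblings at two-minute intervals around that stage, alongside your original times, in several clutches. Record clean stalls, normal embryos and healthy fry per egg treated. If medaka have such a window, it should appear as a narrow rise in health among the doubled embryos.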